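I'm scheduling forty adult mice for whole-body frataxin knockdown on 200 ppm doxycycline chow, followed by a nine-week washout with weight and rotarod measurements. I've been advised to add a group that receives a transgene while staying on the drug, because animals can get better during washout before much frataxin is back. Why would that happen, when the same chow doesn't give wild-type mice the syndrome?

The mechanism is unsettled. What happens is that these mice can regain weight and coordination with roughly a quarter of normal brain frataxin and almost no rebound in heart or muscle.

One candidate is the drug itself. Tetracyclines inhibit mitochondrial translation, which might burden deficient animals while sparing healthy ones. Your wild types would never reveal that. Another is that a small frataxin gain in crucial cells, or its substantial return in liver, is sufficient. Washout alters drug and knockdown at once, so it cannot distinguish them.

Reports from different labs disagree, so reserve mice for cerebellum, cortex, heart, muscle and liver blots at the earliest improvement, with wild-type and continuously induced comparators. That tells you whether function leads protein in your colony.

Attribution takes the transgene. Rescue on doxycycline shows that frataxin suffices, whereas failure could reflect poor delivery or vector harm. Split your induced mice into balanced washout, transgene, empty-vector and vehicle groups, keep the last three on the chow, and start shRNA-resistant AAV8-frataxin at 0.5–1 × 10^14 vg/kg intravenously in week 10.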